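A molecular biologist naturally assumes that a copying reaction ends when the tube is cooled. Yet the polymerase Dpo4 keeps working during the cooler step meant to digest spare primers. It extends them into double-stranded dimers that survive digestion, unless it is removed first.

A physiologist puts similar trust in ice. Within a couple of hours, however, chilled mouse blood can lose most of its arginine while its ornithine doubles, probably through the enzyme arginase. In each case, an interval regarded as a pause creates new product.

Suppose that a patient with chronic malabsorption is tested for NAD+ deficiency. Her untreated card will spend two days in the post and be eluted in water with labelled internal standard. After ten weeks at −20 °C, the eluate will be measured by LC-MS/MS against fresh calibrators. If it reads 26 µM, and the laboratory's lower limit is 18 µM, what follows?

The ten weeks are another supposed pause in which nothing has been inactivated, so some compounds may be consumed and others made. Blood enzymes probably survive drying and act as the polymerase does, with related metabolites as their raw material and NAD+ as their product.

It is tempting to reason that NAD+ only decays, making 26 µM a minimum. It does fall on untreated cards, by about 40% in two warm days. In water eluates, however, it can rise about 1.5- to 2.7-fold, even frozen. A true 16 µM, cut to 9.6 µM and multiplied by 2.7, reads 26 µM.

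Deficiency therefore cannot be excluded. The rise is too variable to correct, its size in deficient patients is unknown, and neither standard nor calibrators undo it. Collect again, preferably on a guanidinium-coated card, refrigerate it and extract promptly. With an untreated card, analyse the eluate immediately or add two volumes of acetonitrile, to 67%, before freezing.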